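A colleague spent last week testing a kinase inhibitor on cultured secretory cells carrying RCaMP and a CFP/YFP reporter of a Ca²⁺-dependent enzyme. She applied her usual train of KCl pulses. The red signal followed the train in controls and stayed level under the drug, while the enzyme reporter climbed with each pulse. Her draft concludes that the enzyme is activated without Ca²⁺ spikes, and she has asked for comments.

The conclusion is premature. When a Ca²⁺-dependent enzyme keeps time with the stimulus beside a flat Ca²⁺ trace, the detection limit is the first thing to question. Early RCaMPs need roughly 1 μM Ca²⁺ for half occupancy, so a drug that merely shrinks spikes can appear to remove them.

She should prepare sister dishes expressing both RCaMP and YC-Nano50, which is half occupied near 50 nM. The enzyme reporter must be omitted, as YC-Nano50 also uses CFP and YFP. She should then repeat the same train with and without inhibitor, adding it beforehand and replacing it at each washout.

After subtracting background and normalizing to baseline, she should verify that both indicators track every control pulse. Spikes are then scored from yellow/cyan rises that coincide with pulses, reverse, and exceed buffer-exchange artifacts.

If these survive treatment, the draft should say that spikes persist in parallel cells although RCaMP misses them. That would leave their size, and possible drug interference with RCaMP, unresolved. If YC-Nano50 is flat too, she must exclude saturation at rest before reporting none detectable.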